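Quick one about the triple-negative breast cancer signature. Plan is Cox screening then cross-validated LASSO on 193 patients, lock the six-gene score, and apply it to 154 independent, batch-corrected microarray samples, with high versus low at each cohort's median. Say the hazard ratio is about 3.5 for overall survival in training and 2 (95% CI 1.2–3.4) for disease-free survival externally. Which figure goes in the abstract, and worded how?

The external figure is the one to lead with, since 3.5 comes from the patients used to pick the genes and will be optimistic. Could the median split have manufactured the association? That would be a worry if you had tried several cutoffs and kept the best. Your rule was set in advance and ignores outcomes, and splitting a continuous score generally costs power. So the external result holds. I'd write: "In an independent cohort of 154 patients, a six-gene score above the cohort median was associated with shorter disease-free survival (HR 2.0, 95% CI 1.2–3.4)." Keep 3.5 for the results, labelled as the training estimate for overall survival.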